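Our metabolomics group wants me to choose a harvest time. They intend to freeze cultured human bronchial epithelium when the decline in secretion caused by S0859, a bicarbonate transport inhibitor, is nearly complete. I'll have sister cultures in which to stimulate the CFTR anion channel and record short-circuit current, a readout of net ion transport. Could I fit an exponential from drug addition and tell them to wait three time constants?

That would triple any error in the time constant. Current in human bronchial cultures climbs slightly and briefly after S0859 before it falls, so I'd be fitting two competing responses with one curve.

First I need the duration of that climb. It survives CFTR blockade, so I'll compare S0859 with solvent in matched cultures containing 10 µM of the blocker CFTRinh-172, plotting secretion as positive. I'll call the end of the transient t₀. Subtracting this control would be approximate at best, and would remove real inhibition if it ended below baseline.

I'll try fitting unblocked data after t₀ to I(t) = I∞ + A·exp(−(t − t₀)/τ), with plateau I∞, remaining amplitude A and apparent time constant τ. At t₀ + 3τ, about 95% of that remaining decline is over.

I can't assume that trimming recovers the kinetics, so I'll refit from later on. If τ holds, I'll recommend t₀ + 3τ. If it changes, or little decline outlasts the transient, I'll report just the plateau drop and have them harvest when the current has visibly settled.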